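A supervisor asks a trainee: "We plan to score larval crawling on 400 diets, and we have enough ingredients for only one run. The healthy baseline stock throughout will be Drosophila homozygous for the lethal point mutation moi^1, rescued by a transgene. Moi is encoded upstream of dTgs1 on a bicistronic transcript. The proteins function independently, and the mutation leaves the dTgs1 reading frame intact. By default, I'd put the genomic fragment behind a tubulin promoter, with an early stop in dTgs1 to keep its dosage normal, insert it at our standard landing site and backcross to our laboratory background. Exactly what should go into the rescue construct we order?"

I need this stock to be healthy, so the construct has to replace everything moi^1 takes away. The default supplies only Moi and assumes that the mutant chromosome still makes normal amounts of dTgs1.

Do the facts guarantee that? Independent protein function tells me that dTgs1 does not need Moi to work, and an intact reading frame tells me that it would be normal if translated. Neither tells me how much is made. The two share one mRNA, and translation of a downstream frame generally depends on ribosomes scanning past the upstream start or reinitiating after the upstream stop. An upstream lesion can disturb that process or destabilize the whole message, for example through nonsense-mediated decay. A simple missense change might do neither, but I have no measurement showing that dTgs1 expression survives in this allele.

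If it is reduced, the engineered stop leaves that defect unrescued. Outright failure to rescue would at least be visible before the screen. Partial deficiency worries me more, because Tgs1 hypermethylates snRNA caps and supports the snRNP production on which neuromuscular function depends. I could get viable larvae that crawl abnormally, and spend the only run measuring how diets modify that defect. Backcrossing would not remove it, since it would travel with moi^1.

The opposite risk is extra dTgs1 if I leave its frame open. That is possible with a tubulin promoter, although keeping it in its natural downstream position should limit translation, and nothing stated suggests that a surplus is harmful. I would accept a possible excess over a possible shortage of an essential enzyme. The standard landing site and backcross can stay.

I would order the tubulin-driven wild-type bicistronic genomic fragment, with both moi and dTgs1 intact, their native arrangement preserved and no engineered stop. Before committing the ingredients, I would compare the rescued larvae's crawling with that of the laboratory background on standard food, which covers the smaller risk from overexpression.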